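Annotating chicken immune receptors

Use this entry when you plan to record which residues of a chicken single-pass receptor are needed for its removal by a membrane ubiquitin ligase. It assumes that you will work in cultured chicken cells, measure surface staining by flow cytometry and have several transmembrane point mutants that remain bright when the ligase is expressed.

1. Replace the entire membrane span with equally long polyvaline, retaining its flanks. In human cells, point mutants can resist a ligase that readily removes such a replacement, so check before annotating the chicken protein.

2. Prepare an anchored version without the ubiquitin-accepting tail to show what resistance looks like.

3. Stain both constructs, wild type and one bright mutant after two days with and without ligase. The ligase-free samples reveal poor expression, which calls for another scaffold and permits no conclusion.

4. Calculate susceptibility as 1 − (log P − log B)/(log M − log B). P, M and B are geometric means for ligase-expressing, ligase-free and untransduced cells, so the score accounts for starting level and background.

5. If the replacement reaches the surface but resists, verify its response to another ligase to exclude general resistance. Then restore candidates, counting partial rescue.

6. If it stays susceptible, the changed residues are dispensable. Leave native valines unassigned, since they were not altered, and annotate each hit as "substitution impairs downregulation."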